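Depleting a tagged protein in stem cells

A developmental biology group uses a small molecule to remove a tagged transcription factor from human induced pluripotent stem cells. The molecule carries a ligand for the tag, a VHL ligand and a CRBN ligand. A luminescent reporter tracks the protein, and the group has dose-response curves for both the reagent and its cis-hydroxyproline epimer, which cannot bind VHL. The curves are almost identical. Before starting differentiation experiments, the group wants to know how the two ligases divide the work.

The division is unresolved on this evidence. Inverting a stereocenter can alter how much compound enters or stays in a cell. An epimer that accumulates better drives more degradation through CRBN, which can conceal the loss of a large VHL contribution. The remedy is to hold the molecule constant and vary the ligase.

1. Titrate the original reagent in matched wild-type, VHL-knockout and CRBN-knockout cells. This is the decisive experiment. Use several clones, since clonal differences can exaggerate shifts. If knockouts are impractical, pretreat with 20 µM VH298 to block VHL or 20 µM pomalidomide to block CRBN, verifying each blockade with a single-ligase degrader.

2. Run the epimer beside the reagent in the VHL knockout, where both depend on CRBN. Greater epimer potency there reveals an advantage unrelated to VHL.

3. Measure CRBN tracer displacement in live and lysed cells, and calculate R = IC50(live)/IC50(lysed) for each compound. Matching lysed values with a smaller R for the epimer suggest higher intracellular availability. Read before and after the degradation time point, as the gap can grow.

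4. Fit the fraction remaining over time at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fraction lost and λ is the rate constant. Plot λ against concentration to find its plateau, omitting high doses where degradation weakens. If the two knockout plateaus sum to the wild-type plateau, their proportions approximate the ligases' shares, with the CRBN knockout representing VHL. If VHL loss alters neither rate nor potency, VHL adds no detectable benefit in these cells.

5. Confirm that the epimer is inactive in CRBN knockouts, the N-methyl glutarimide analog in VHL knockouts, and the doubly disabled analog everywhere. Measure the protein itself, since growth can fall without degradation.

Evidence for the exposure effect is narrow and indirect, so use steps 2 and 3 to establish its direction and size for each new reagent.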